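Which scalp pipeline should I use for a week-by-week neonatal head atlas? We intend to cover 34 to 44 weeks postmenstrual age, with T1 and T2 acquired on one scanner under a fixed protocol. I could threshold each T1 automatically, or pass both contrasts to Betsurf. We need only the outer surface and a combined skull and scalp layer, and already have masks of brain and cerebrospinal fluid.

Atlas builders commonly fret about differences between sites, which your single scanner and protocol remove.

Your options differ in another way: one relies on the best image of the edge, while the other also gives a poorer image a vote. More information is only sure to be harmless if the algorithm knows when to disregard it. With babies, the weak scalp contrast of T2 probably lures Betsurf away from a border that is plain on T1. Since you will obtain your outer layer by subtraction, every misplaced patch becomes false thickening or thinning, which atlas users could take for anatomy.

I would threshold. Adding T2 makes Betsurf worse at the neonatal outer scalp throughout your age range, roughly doubling the mean error and more than doubling the 95th percentile. Thresholding keeps pace with T1-only Betsurf on average and has much milder worst cases.

Set the cut on each T1 by maximising between-class variance, which is Otsu's method. Fill the head mask in the axial, coronal and sagittal planes. Its one-voxel boundary is your surface, and subtracting your brain and fluid mask from the filled head gives the layer.

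The support for this ranking is modest, and references drawn on T1 may flatter T1 methods. Trace about three infants at each of four ages, inspect maximum and 95th-percentile distances alongside the means, and admit T2 only if it demonstrably improves them.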